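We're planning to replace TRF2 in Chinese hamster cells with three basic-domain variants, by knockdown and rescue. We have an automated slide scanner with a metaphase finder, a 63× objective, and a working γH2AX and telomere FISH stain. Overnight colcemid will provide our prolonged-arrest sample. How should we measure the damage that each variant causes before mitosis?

The convenient route would be to scan spreads after a short arrest and let them stand for interphase. Notice that this uses a proxy validated in normal cells, while you alter a component that its validity rests on. When a collection step is harmless only because something resists it for a while, weakening that resistance lets collection create the signal.

Colcemid is your collection step, and normal telomeres resist it for about four hours. In human fibroblasts, changing one TRF2 residue can yield metaphase foci by 2 h despite protected interphase telomeres, probably by hastening mitotic deprotection. I can't say whether hamster variants will do that. If one does, your scanner will accurately count foci made during arrest, and you will report them as damage that preceded it.

Image untreated interphase nuclei for all three variants, manually if necessary. About 45 per line in each of three biological replicates is workable. Alongside them, score 15 metaphases after 2 h of 100 ng/mL colcemid and 30 from the long arrest, using control cells to establish how your line normally responds. Make sure that knockdown alone raises nuclear foci and that wild-type rescue suppresses them.

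Then subtract the wild-type rescue mean from each variant's mean, keeping nuclei and spreads separate. The nuclear difference is your measure of interphase damage, provided that your stain detects true chromosome ends and you exclude the large interstitial telomere-repeat blocks of Chinese hamster cells. Where it is absent but the 2 h difference is positive, the evidence points to accelerated mitotic deprotection.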